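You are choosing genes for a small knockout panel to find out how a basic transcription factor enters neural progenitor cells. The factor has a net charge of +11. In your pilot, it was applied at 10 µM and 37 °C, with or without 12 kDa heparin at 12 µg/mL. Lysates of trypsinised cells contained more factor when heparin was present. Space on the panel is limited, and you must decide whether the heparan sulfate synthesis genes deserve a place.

**1. Can you drop those genes because heparin failed to block entry?**

No. There are ten proteins per chain but only about five sites (55 chain charges divided by 11). Excess protein can form large complexes with long chains, probably boosting endocytosis.

**2. What would support that explanation?**

The boost should become inhibition with excess heparin or at 4 °C, and vanish with short, nonaggregating fragments.

**3. What should you do next?**

Keep the genes and titrate heparin from about 3 to 150 µg/mL. Low doses sometimes inhibit too, so ratios alone cannot predict direction.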